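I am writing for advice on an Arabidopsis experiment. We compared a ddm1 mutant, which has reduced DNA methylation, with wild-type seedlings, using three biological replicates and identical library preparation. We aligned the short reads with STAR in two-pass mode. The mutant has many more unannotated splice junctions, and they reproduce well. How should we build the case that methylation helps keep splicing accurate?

Run EASTR on all six alignment files before you compare any junction counts. Your mutant derepresses transposons, and STAR can fabricate introns by splitting their unspliced reads across nearby similar copies. These often survive motif, overhang and reproducibility filters. The extra repeat RNA that makes depleted brain libraries several times more affected than poly(A) ones can come from genotype here, so identical preparation does not protect you.

To code the screen yourself, start with two 100-base genomic windows, centered on the donor and acceptor. Compare them using minimap2 (k-mer 3, minimizer window 2, chaining score 25, match 3, mismatch penalty 4, gap opening 12/32, extension 2/1). A junction whose windows do not align stays.

Otherwise, prepare three queries: the middle 30 bases of each aligned segment, and a hybrid joining the 15 exonic bases on either side of the junction. Map them end-to-end against the genome with Bowtie2 and tally the hits.

If the similarity reaches at least seven bases to each side of both splice sites, and its start positions differ by under 14 bases, it is two-anchored. Flag that junction when both segments map repeatedly or the hybrid maps contiguously. For other junctions, an offset of 43 bases or more without a hybrid hit suggests a duplicated exon, which you keep. Flag the rest only when each segment has about ten hits or more.

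Discard the supporting alignments and screen the guide annotation as well. Do not simply exclude transposons, since some really are spliced.

Check that discarded junctions are mostly unannotated and rate poorly with an independent splice predictor suited to plants. Compare assemblies before and after, watching tandem gene families. Finally, give each genotype's flagged fraction and recount distinct junctions. Only the surviving excess can support your hypothesis. Experimental validation of the screen is limited, so verify key examples at the bench.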